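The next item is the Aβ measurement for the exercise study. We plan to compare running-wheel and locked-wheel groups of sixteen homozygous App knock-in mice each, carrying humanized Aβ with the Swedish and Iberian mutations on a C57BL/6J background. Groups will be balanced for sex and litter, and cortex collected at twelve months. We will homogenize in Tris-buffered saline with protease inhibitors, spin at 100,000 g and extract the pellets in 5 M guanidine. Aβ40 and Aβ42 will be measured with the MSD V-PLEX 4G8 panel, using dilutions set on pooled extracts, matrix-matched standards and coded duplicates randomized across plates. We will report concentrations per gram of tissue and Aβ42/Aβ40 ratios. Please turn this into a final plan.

Our main question is what 4G8 will see in these mice. It binds around residues 17 to 24 of Aβ, and the Swedish and Iberian substitutions lie outside the peptides being measured, so recognition should be intact. The Arctic mutation would fall within that site, but our line does not carry it. The antibody also binds mouse Aβ, which would matter in heterozygotes, but our homozygotes make only the humanized sequence.

It can also detect N-terminally shortened peptides, including p3 from alpha-secretase cleavage. If exercise shifted processing toward that route, p3 could mask part of a fall in soluble Aβ. However, the Swedish mutation favors beta cleavage, and deposited Aβ42 should dominate the pellet at twelve months. We are fairly confident that this will not distort the main comparison, and counting truncated plaque peptides is useful there.

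Guanidine dissolves deposits, but it can also disrupt the assay antibodies. Diluting it away risks pushing Aβ40 toward the quantification limit, because the Iberian mutation strongly favors Aβ42. Setting dilutions on pooled extracts already tests that window, and matrix-matched standards account for the remaining suppression. Tris-buffered saline releases little membrane-bound APP, and any APP extracted later lacks the free ends that the capture antibodies require. Locked wheels provide the same cage furniture as running wheels, while balancing and randomization cover sex, litter and plate effects.

We will go ahead unchanged, collecting cortex at twelve months from sixteen mice per group, homogenizing with protease inhibitors, spinning at 100,000 g and extracting the pellets in 5 M guanidine. Both fractions will go on the 4G8 panel at the dilutions established on the pools, with matched standards and coded, randomized duplicates. For each fraction, we will report Aβ40 and Aβ42 per gram and their ratio, with one value per mouse.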